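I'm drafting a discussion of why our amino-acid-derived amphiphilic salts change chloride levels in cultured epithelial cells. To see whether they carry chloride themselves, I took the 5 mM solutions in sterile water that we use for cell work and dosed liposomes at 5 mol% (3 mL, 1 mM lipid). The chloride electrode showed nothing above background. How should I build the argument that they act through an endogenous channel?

Hold that argument until you have repeated the liposome experiment from DMSO. Amphiphiles that self-associate can look inactive by electrode when delivered in plain water, so you have not excluded direct transport.

Dissolve each salt at 5 mM in neat DMSO and pipette 60 µL straight into your stirred suspension, giving 10 mol%. Increase the volume from there, as far as equal-volume DMSO blanks stay free of leakage. Reaching 50% efflux can take over three times your original dose.

On that same liposome batch, compare equal doses from DMSO, water and 95:5 water/ethanol, subtracting each solvent's blank. You need your own comparison because findings differ among labs. The water/ethanol mixture can even match DMSO for some compounds in pH-gradient assays, and the discrepancy is unexplained.

If efflux appears, direct transport remains a candidate mechanism, although it would still need testing in cells with your aqueous formulation. If none appears, channel-blocker experiments become a better investment. Either way, state the stock solvent and concentration in the paper.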